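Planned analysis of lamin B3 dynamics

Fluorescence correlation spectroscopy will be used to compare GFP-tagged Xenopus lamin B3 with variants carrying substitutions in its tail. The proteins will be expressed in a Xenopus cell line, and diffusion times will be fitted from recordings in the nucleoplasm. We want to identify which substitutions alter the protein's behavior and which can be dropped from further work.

Normal mobility will not be enough to drop a variant. One fly lamin mutant reportedly moves normally in fly cells, yet in human cells its CaaX farnesylation motif hides much of a localization defect. To learn whether anything similar applies to B3, we will test wild type and each variant with functional and disabled CaaX in the same line.

Alongside spectroscopy, we will image whole cells and score rim and cytoplasmic signal. Comparisons will match CaaX status, compartment and expression level. We will drop only variants that resemble wild type in distribution and dynamics in both backgrounds.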